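Does reaching one stage of a process guarantee the next? In fruit flies, cones of actin travel along bundles of developing sperm to separate them. In some mutants the cones move normally but fail to wrap each sperm in its own membrane, so watching the cones misses defects that electron microscopy reveals.

Human B cells offer a second case. The cytokine IL-13 triggers phosphorylation of the signalling protein STAT6 even through a shortened receptor that suppresses later responses. Donors rich in that receptor can look responsive while achieving little. In both cases, the observer scores a step that comes before the failure.

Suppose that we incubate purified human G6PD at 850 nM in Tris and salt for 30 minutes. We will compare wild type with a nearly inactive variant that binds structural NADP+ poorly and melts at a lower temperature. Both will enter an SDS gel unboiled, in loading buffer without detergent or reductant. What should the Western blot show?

Dimerisation, like cone movement or phosphorylation, is a prerequisite that can be met while the outcome fails. Knowing that monomers are inactive, one might predict abundant dimer in wild type and little in the variant, and so mistake a dimer-rich lane for healthy enzyme.

The parallels warn of overestimation, but the possible reversal is particular to G6PD. Expect wild type to separate into about 70% monomer and 30% dimer. The variant may keep more dimer despite its thermal instability, in a band that migrates more slowly, probably because it is distorted.

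Measure the top, middle and bottom bands near 116 kDa individually, and divide each background-corrected intensity by the sum of those three and the monomer. Read excess top dimer as a defect. Because not every laboratory finds this pattern, repeat it three times and confirm by activity and size-exclusion chromatography.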